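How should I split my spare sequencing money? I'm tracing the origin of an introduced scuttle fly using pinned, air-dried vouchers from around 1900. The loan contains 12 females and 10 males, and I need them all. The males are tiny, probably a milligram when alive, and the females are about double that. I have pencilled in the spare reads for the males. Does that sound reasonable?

In very small dried insects, how well the DNA survived seems to count for more than how much tissue there was. Your males may well give good genomes. The females are the likelier trouble, possibly because a bigger body rots for longer before it dries. Your split would reserve money for the flies least likely to need it.

For planning, assume that a third to a half of females and a tenth of males will be weak. That gives 12 × (1/3 to 1/2) + 10 × 0.1, or five to seven libraries. Only one of those is male, so pencil in roughly four fifths of the spare money for females.

Don't spend it yet, though. This guidance comes from Drosophila, and not every lab sees the same thing. Run everything at low depth and compare the sexes within each collecting series on insert length, mapping and duplicates. Short inserts particularly warn of patchy coverage. Let that comparison settle the split, and buy extra reads only for libraries that still have unsequenced molecules.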